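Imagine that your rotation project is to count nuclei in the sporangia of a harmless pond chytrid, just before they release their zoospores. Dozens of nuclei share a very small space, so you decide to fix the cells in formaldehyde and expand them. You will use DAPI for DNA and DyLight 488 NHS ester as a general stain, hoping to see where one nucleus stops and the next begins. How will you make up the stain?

Most of you will say plain PBS, since an NHS ester reacts with amines and added protein would compete for it. But consider what happens in another cell crowded with nuclei, the Plasmodium falciparum schizont. After formaldehyde fixation and expansion, this dye in PBS shows you dense objects, the rhoptries and centriolar plaques. Dilute it in 3% bovine serum albumin, or BSA, and you get outlines of the nuclei, the parasite and the red cell around it. Perhaps the albumin carries dye to those surfaces. For counting, outlines are what you want, and the textbook buffer gives up the clearer ones.

Will a fungus do the same? You have to ask the fungus. First, expand and block one gel and cut two pieces, so that they have the same history. Second, prepare 10 µg/mL dye in PBS for one piece, and 10 µg/mL in PBS with 3% BSA for the other, adding DAPI to each. Notice where the albumin goes. It belongs in the tube with the dye, because in the parasite a BSA block by itself still leaves the dense pattern. Third, stain for two and a half hours at room temperature in the dark, and wash the pieces alike. Fourth, image them without touching the settings, and look for rims around the cells and between touching nuclei. Write the diluent beside every image.

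If rims appear, you can also try subtracting the BSA-diluted NHS channel from DAPI, making 3D surfaces with an automatic threshold and looking them over. That is usable in segmented schizonts, but I would not promise you it beats DAPI alone. Count a few sporangia by hand, try both routes, and keep the subtraction only if it comes closer without eating into the nuclei.

So make up both solutions on your first day, and if albumin gives the clearer rims, stain every sporangium in your comparison with albumin in the dye.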